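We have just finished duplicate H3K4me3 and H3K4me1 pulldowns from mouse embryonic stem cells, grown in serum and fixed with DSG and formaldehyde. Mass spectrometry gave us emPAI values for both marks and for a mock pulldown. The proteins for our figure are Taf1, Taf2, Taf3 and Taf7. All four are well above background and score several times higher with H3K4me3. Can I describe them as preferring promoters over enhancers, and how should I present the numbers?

Yes, you can. Comparing the two scores becomes misleading when a protein spreads across the broad regions around weakly active promoters, as Polycomb proteins do. A pulldown reflects the marks on every fragment the protein occupies, and in those regions H3K4me3 and H3K4me1 are similarly low. The result is a near tie that can make PRC2 look like an enhancer binder.

Your four proteins are subunits of TFIID, which is concentrated at active promoters. The fragments it occupies are rich in H3K4me3, so the higher score means what you take it to mean. Your wide margins fit that picture.

Go ahead with the ordinary analysis. Average the duplicate emPAI values, confirm that each protein is at least fivefold above the mock, and call it promoter-preferring from its higher H3K4me3 score. Show both averages and the H3K4me3/H3K4me1 ratio in the figure. None of these calls needs a warning flag. Keep the word "preferring" in the legend, since the comparison does not exclude some binding at enhancers.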